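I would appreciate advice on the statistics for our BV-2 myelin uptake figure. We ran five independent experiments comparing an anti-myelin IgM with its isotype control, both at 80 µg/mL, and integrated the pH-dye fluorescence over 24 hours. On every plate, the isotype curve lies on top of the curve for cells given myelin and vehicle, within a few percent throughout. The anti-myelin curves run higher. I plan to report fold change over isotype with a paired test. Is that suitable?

Yes, your plan suits these data. Fold change over isotype misleads when the control IgM itself pulls uptake below vehicle, because the shrunken denominator can make an inactive antibody look stimulatory. Your isotype tracks vehicle on every plate, at the dose and over the period you are analysing. Dividing by either will therefore give essentially the same answer.

Go ahead by subtracting background and averaging the integrated signals of replicate wells, leaving one value per condition per experiment. Take the natural log of the test-to-isotype ratio in each experiment, and run a one-sample t test of those five values against zero. That is your paired test on the log scale. Your sample size is five, however many wells you imaged.

Exponentiate the mean to get the fold change. For its 95% confidence interval, exponentiate the mean plus or minus 2.78 standard errors. If the interval is clearly above 1, report an antibody-specific increase in uptake. Keep the vehicle curve in the figure and list both antibodies' ratios to it, so that readers can see the agreement.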